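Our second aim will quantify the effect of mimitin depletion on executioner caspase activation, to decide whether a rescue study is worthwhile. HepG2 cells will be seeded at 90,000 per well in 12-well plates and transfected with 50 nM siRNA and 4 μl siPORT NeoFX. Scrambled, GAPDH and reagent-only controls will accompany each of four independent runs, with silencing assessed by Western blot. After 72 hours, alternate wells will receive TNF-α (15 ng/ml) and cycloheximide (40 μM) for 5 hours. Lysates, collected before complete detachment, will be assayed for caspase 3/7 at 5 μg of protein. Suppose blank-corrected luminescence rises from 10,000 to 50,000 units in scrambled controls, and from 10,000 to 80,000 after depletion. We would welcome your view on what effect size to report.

Report that mimitin depletion increases the induced caspase 3/7 response by 75%, or 1.75-fold. Treatment adds 70,000 units after depletion and 40,000 in scrambled controls. Give the underlying inductions too, eightfold versus fivefold, which correspond to 60% higher total activity in treated cells. Calculate the effect within each of the four runs and present the mean with a confidence interval.

Could nonspecific cell rupture account for the difference? That is unlikely, because necrosis does not itself activate these caspases, and ruptured cells leak enzyme, which would tend to lower the lysate signal. Both groups receive the same transfection reagent, siRNA concentration and treatment, and their identical baselines give no sign of additional stress from depletion. Five hours of TNF-α with cycloheximide is a conventional apoptotic stimulus, and assaying equal protein adjusts for differences in cell recovery.

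With silencing confirmed and the effect consistent across runs, an increase of this size justifies the rescue study.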